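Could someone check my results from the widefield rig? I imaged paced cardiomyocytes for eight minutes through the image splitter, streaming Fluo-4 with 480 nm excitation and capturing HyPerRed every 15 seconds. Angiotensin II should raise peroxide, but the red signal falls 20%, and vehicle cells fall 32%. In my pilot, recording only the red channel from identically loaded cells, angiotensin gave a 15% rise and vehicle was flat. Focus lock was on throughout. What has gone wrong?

Your continuous 480 nm light is probably bleaching HyPerRed faster than peroxide brightens it, since the pilot was stable without it. The angiotensin response seems to survive as a smaller decline: 0.80/0.68 is about 18% above vehicle, close to your pilot's 15%, though that correction is approximate.

1. Confirm it in vehicle cells by turning the blue light off, on, then off. Recovery suggests photoswitching, while lasting loss suggests bleaching.
2. Image cells containing only Fluo-4, since fading green bleed-through could contribute. If it does, capture red with the blue off.
3. Reduce blue power and record calcium in five-second bursts every minute or two, taking red frames just before each burst.
4. Image peroxide-insensitive HyPerRed-C199S identically, since blue light may raise peroxide even in vehicle cells. Normalize to baseline, then divide by the C199S mean at each time point. This assumes both probes bleach alike.

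Keep vehicle controls on the same schedule. If they still drift after correction, measure calcium and peroxide in separate dishes.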